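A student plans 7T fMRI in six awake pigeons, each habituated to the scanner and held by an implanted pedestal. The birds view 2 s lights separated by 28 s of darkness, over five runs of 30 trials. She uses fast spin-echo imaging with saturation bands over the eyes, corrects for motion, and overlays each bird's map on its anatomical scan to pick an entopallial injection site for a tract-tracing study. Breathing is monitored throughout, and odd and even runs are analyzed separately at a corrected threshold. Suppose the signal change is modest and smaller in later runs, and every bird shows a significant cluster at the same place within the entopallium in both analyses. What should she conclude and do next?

The most serious alternative to a visual response is movement locked to the light, because a startle could repeat in odd and even runs and survive motion correction. However, the birds are habituated and rigidly held, and residual movement tends to produce signal at brain edges and other sharp boundaries. It is unlikely to place a cluster at the same interior location in six animals, particularly within the main forebrain target of the tectofugal visual pathway. The saturation bands limit artifacts from eye movement, while a breathing change should have more diffuse effects and appear in the monitoring.

Mislocalization would matter for an injection, but fast spin-echo imaging largely avoids the distortion that air-filled skull bone causes in echo-planar images. At 7T it also reduces the contribution of large draining veins, and each bird's own anatomy guides the targeting. Modest signal change is expected with this sequence and a 2 s stimulus. The later decline is compatible with habituation or falling arousal over 75 minutes, although these data cannot distinguish them. Either would reduce amplitude without obviously shifting the site, and agreement between odd and even runs shows that enough signal remained. The 28 s dark interval also makes substantial overlap between responses unlikely.

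She can conclude with good confidence that she has located a reproducible, light-responsive region of the entopallium, without claiming that the thresholded cluster marks its full extent. She should proceed with the tracer injections as planned, aiming at the center of each bird's cluster.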